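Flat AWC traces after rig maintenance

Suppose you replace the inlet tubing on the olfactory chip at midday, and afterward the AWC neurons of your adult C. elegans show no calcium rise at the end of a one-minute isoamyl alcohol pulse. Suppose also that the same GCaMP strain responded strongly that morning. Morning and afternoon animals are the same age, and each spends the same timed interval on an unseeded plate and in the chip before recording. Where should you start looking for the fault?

Start with odor delivery.

Handling would be the first suspect if the worms were coming directly off a lawn. Wild-type adults handled that way show no evident AWC rise when a one-minute pulse ends, whereas those kept off food beforehand respond. Labs do not all see this alike, so a new setup calls for its own comparison of fed and starved animals. Here, however, the worms are already starved, on a schedule that worked this morning. What changed was the tubing.

1. Trace each line from its reservoir to its port. Swapped odor and buffer lines can reverse the stimulus, so that odor arrives when you expect it to leave.

2. Inspect the fittings, stopcocks and valves. A leak, a kink or a badly seated tube can keep a stream from reaching the nose even though the valve clicks normally.

3. Compare the length and bore of the new tubing with the old. Both affect flow resistance, and unbalanced streams may fail to switch.

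4. Flush and prime every line. Fresh tubing holds air, and one bubble can block a channel.

5. Put dye in the stimulus reservoir and run the usual valve program while watching the nose position. The dye should arrive promptly, stay for the minute and clear sharply. Watch the clearing most closely, since removal is what evokes the rise.

6. Correct any fault, rinse out the dye and refill with freshly diluted odor. Run enough through to displace the rinse, or the first animal will get a weak stimulus.

7. Test a few new worms on the morning's schedule. Animals left waiting during the repair will have been off food longer, which would add a second variable.

Keep the worm preparation as it is, and resume the session once the dye switches cleanly and the test animals respond.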